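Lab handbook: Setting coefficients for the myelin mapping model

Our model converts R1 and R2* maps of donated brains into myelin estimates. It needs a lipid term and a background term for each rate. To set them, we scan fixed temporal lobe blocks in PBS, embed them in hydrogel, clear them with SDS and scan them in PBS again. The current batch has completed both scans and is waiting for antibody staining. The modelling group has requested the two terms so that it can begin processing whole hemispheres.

Hold the staining until the blocks have been scanned at their original size. Cleared tissue can reach about threefold its initial volume and stays enlarged in PBS. Its remaining material is diluted, so the PBS pair alone probably makes the background term too small and the lipid term too large. Every hemisphere map would inherit that error.

1. Segment grey and white matter in both existing scans and record their volumes. Using the same buffer does not guarantee the same water content.

2. Soak each block in 47.5% 2,2′-thiodiethanol (TDE) until its volume and rates stop changing. This is the essential step, because it brings the tissue back to roughly its starting size.

3. Scan with a vial of the medium, as in every session, and verify that both tissue volumes are near baseline. Examine the vial and echo decays, since TDE changes relaxation and adds its own proton signal.

4. For each rate, compute C = R(white) − R(grey) and the loss, 1 − C(after)/C(baseline). Keep both results, because PBS matches the buffer while TDE matches the volume. Contrast that returns may reflect protein and water differences.

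5. Multiply each tissue's excess rate over the medium by its volume relative to baseline, then recompute C. Under this unvalidated model, tripling the volume disguises a 30% residual as 10%. Agreement between corrected PBS and TDE contrasts supports dilution, while disagreement suggests solvent effects or a poor model.

6. Test adjacent tissue for iron loss and leftover lipid. Iron removal particularly affects R2*, and white matter is the last to clear.

7. Have the modellers fit their terms with each result and report how much the myelin maps change. Neither loss measures lipid alone.

Support for recovery in TDE is slight and qualitative, with shrinkage and solvent effects unseparated. Measure it for each rate, and do not assume it carries over to young animals or other clearing chemistries.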